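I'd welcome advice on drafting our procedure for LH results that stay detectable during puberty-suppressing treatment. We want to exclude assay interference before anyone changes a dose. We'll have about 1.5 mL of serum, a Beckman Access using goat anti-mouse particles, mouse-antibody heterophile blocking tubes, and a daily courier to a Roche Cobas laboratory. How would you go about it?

Start by comparing what you might add with what the kit binds. Where those overlap, a troubleshooting reagent can become a new interferent.

Your blocker and particles overlap in just that way, which is probably why these tubes can push Beckman LH falsely high. A well-suppressed child could appear to need more drug.

Most treated sera hardly change, but a considerable minority climb 2- to 40-fold, with no corresponding rise on Roche. So put untreated serum on the courier first, and interpret the answer against the platform bias in your ordinary untreated pairs. If you also try blocking, measure both aliquots on both instruments. A drop into agreement supports interference, whereas a Beckman-only increase must never be reported as the true LH. If the untreated results disagree and blocking doesn't resolve it, ask Beckman about blockers for anti-goat or anti-alkaline-phosphatase interference.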